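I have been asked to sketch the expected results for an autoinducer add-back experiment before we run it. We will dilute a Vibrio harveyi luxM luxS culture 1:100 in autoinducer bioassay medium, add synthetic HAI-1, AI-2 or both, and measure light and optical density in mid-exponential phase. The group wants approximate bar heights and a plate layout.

First I need to know which signals will be present when I read. CqsA is intact, but its product, CAI-1, accumulates mainly near stationary phase. My HAI-1 wells should therefore resemble a luxS cqsA mutant, which is dark because its empty receptors keep phosphorylating the shared relay.

A half-height bar would be badly wrong. I'll use a log axis and put HAI-1 at about 0.1% of AI-2. I can't borrow bright overnight values, since those may include help from CAI-1.

I'll cross D-HAI-1 with AI-2 at zero and 0.1–25 µM. AI-2 should plateau above roughly 5 µM. At 0.1–0.25 µM AI-2, adding 0.1 µM HAI-1 may double the light, which would also show that the stock works. With R as blank-corrected light divided by optical density, I'll call a mixture more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Results are mixed between labs, and the CAI-1 explanation is unproven. I'll check by reading early and late, and by testing a triple synthase mutant with and without CAI-1.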